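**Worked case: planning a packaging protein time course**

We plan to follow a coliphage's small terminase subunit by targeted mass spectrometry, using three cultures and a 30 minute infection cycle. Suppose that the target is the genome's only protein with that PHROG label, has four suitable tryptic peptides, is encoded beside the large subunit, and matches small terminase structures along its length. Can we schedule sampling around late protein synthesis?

The timetable relies on a function taken from a family name, and even a perfect match can pass on a naming error. Such an error leaves the label at odds with what the protein really is. In Kuttervirus, phrog_800 duplicates the small subunit role, lies among nucleotide genes and matches deoxynucleoside kinase structures. Its September 2021 terminase label is probably wrong and should be overridden.

Our target shows none of those contradictions. It has no rival, and both its position and its structural matches support the name independently of the family score.

We therefore keep the label and schedule as usual. Take an uninfected sample, then sample each culture every five minutes until lysis, covering the later part of the cycle. Report the peptides as small terminase subunit.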